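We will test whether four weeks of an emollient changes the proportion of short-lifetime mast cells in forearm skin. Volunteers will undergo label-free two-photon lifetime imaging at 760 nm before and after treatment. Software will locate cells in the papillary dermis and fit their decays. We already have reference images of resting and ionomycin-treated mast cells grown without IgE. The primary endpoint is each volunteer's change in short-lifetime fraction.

The natural first choice is to copy the culture settings, trusting that long-lifetime cells will be the easiest to see. In living dermis, however, the order reverses, and short-lifetime cells are about 2.5 to 2.7 times brighter. Missing faint cells would inflate our endpoint, and an emollient that altered light penetration could mimic a biological effect.

We will therefore pilot both groups in skin at matched depths and one safe power. Provisional groups will have amplitude-weighted mean lifetimes above 1,000 ps and below 800 ps. Exposure will equal pilot time × photons required for fitting / pilot photons, using binned counts from long-lifetime cells. We expect them to need nearly triple the bright group's exposure. The detection threshold must also admit them, with size, shape and granularity checked.

At both visits, we will rescan selected fields for longer with a lower threshold. If the long-lifetime fraction rises, we will revise acquisition before calculating treatment differences. Results will describe lifetime groups, since their link to degranulation is unconfirmed in tissue.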